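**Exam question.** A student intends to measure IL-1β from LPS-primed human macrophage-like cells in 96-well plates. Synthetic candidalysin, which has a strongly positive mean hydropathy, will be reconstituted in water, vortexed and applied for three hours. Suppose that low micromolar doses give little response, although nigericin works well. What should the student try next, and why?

**Model answer.** The stated dose assumes that a hydrophobic powder has entered solution. When such material stays aggregated, cells meet fewer free molecules than calculated, and phagocytes also receive solids that can activate inflammasomes.

Nigericin shows that these cells can respond, so the peptide stock is the suspect. Simply adding more would supply more aggregates, and might turn a false impression of weakness into a false mechanism.

Water can leave candidalysin mostly as 2–10 µm particles, understating its activity and giving NLRP3-dependent release that may be an artefact. As this is not seen consistently between laboratories, the student should first look at the dilutions at 200× alongside vehicle. Warming, mixing or adding a little DMSO afterwards is unlikely to rescue a particulate stock. Fresh powder should go directly into neat DMSO at 1 mM. A series made in DMSO at 100 times the final doses is diluted 1:50 in serum-free medium, then added to an equal volume in the wells, with matched 1% DMSO controls. The student should cover 0.1–10 µM, expect useful doses around 1 µM or lower, and confirm that microparticles are absent before testing any pathway.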